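At first glance I'd have blamed the heart for all the early deaths in flies whose Stim gene is silenced with the cardiac driver 4xhand-GAL4. But their wings are damaged too, probably because the driver also works in pumps supplying the wings. Bad wings shorten life, so the heart's share gets exaggerated.

My other reading concerns gene delivery to the newborn gerbil ear. A promoter chosen to restrict expression to neurons can switch on in most inner hair cells as well, possibly through high dosage. Ordinary thin slices barely sample those cells. Both tools seem selective until someone looks at the right neighbours.

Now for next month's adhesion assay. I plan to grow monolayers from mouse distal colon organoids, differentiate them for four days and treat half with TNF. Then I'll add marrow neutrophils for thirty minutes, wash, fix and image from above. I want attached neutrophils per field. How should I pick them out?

Habit says Ly6G, but I'd be trusting a blood marker among cells that blood never contains. Any of them sharing it would be tallied under the wrong name. My monolayer could be the wing pump or the hair cell of this experiment. I would overestimate adhesion, and a TNF effect on the epithelium might pass for a change in binding.

In intact mice, distal colonocytes express Ly6G strongly without inflammation, and proximal ones hardly at all. Whether my cultures do is only a suspicion, so I'll stain neutrophil-free monolayers with and without TNF.

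Fly workers can clip off the wings, but I need my epithelium, so I must exclude it during analysis. I'll stain for neutrophil elastase, EpCAM and DNA, and take short confocal stacks. I'll count only elastase-positive, EpCAM-negative cells, checking nuclear shape where signals overlap. Wells given no neutrophils should score zero.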